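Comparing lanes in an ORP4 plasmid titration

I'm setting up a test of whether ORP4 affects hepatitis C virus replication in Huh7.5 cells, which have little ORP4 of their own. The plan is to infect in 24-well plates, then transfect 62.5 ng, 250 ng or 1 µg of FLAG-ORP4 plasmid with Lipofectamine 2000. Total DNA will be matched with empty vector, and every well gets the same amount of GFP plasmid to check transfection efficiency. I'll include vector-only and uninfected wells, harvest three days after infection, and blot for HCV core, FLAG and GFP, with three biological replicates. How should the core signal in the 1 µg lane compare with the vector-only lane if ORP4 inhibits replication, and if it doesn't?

Core accumulated over three days reflects viral RNA amplification and spread. Because transfection follows infection, ORP4 cannot affect the initial entry, but it should be present for most of the period in which core builds up. Matching total DNA, with the same amount of Lipofectamine, makes the vector-only lane a fair baseline.

One concern is that excess ORP4 could kill cells or slow their growth, lowering core nonspecifically. To mimic a twofold or greater inhibition, it would have to cause a substantial loss of cells or protein synthesis beyond that caused by transfection itself. Nothing here suggests toxicity on that scale, and it would be unlikely to pass unnoticed. GFP is made in largely the same cells as ORP4, so their loss or impairment would lower GFP too. Loading equal total protein further corrects for modest differences in growth. Falling core with steady GFP is therefore poorly explained by toxicity.

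A second consideration is that untransfected cells still support the virus. As a rough illustration, 80% inhibition in 60% of the cells would leave about half the core signal. This limits the size of the decrease, but would conceal a strong effect only if transfection were poor, which is not expected for Huh7.5 cells under these conditions.

If ORP4 inhibits replication, the 1 µg lane should show clearly less core than the vector-only lane, though probably not none, with smaller decreases at 250 ng and 62.5 ng as FLAG falls and GFP stays similar. If ORP4 has no effect, core should be about equal in the two lanes despite strong FLAG expression, while an increase would suggest that it helps the virus. Uninfected wells should show no core. The comparison is sound as planned, although core alone does not identify which stage of the viral cycle is affected.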